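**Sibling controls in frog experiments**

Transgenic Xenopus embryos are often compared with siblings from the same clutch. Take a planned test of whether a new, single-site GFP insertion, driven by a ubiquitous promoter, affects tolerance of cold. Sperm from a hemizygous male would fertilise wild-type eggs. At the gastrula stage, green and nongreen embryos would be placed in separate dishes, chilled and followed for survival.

First, score a trial batch of gastrulae individually at fixed imaging settings, reimage them daily, and then genotype each by PCR. An always-on promoter does not guarantee early visibility. In mouse embryos, paternal PGK-driven reporters are weak until the 8-cell stage at Pou5f1 and until the blastocyst stage at Sox2. That finding may not carry over to frogs, but a similar lag would hide carriers in the control dish. Sort gastrulae if their scores match genotype. If agreement comes later, sort later or genotype individually, and if it never comes, change markers.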